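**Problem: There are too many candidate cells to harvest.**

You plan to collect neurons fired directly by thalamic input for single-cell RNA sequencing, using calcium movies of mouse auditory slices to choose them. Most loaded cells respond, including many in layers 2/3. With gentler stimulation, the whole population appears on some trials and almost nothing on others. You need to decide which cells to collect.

**Cause:** All-or-none recruitment points to UP states, so you would mostly sequence cells activated by their neighbors. Reducing the stimulus further discards true targets, whose short-latency spikes often require more current than these network bursts.

**Fix:** Find an intensity that consistently gives UP states in regular ACSF and none in high-divalent ACSF. Make sure the early field potential matches between solutions, then select cells from movies taken in high divalents. Check spike latency and jitter before harvesting. The order of thresholds is not firmly established, so also test graded intensities while patching.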